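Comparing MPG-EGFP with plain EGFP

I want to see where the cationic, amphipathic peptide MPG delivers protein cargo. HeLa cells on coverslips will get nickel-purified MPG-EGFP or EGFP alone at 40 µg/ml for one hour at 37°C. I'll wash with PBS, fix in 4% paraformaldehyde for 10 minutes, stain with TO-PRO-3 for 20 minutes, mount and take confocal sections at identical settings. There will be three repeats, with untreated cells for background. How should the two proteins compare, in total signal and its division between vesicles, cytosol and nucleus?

We start with roughly 1.4 µM of each protein. Plain EGFP barely binds cells and enters only with the fluid they drink. MPG-EGFP concentrates on anionic surface glycans and is endocytosed with them.

Could fixation move it? Small cationic peptides can escape during fixation and collect on nuclear nucleic acids. Here, though, we have a roughly 30 kDa, lysine-rich protein, a cross-linking fixative and no solvent or detergent. Much of the vesicular pool would have to escape to reverse the pattern, which is unlikely. Slight leakage would matter only if we claimed delivery from a faint haze, which would need live imaging.

PBS will also leave some fusion protein on the surface. Mid-cell confocal sections separate that rim from the interior reasonably well, except at thin edges, so we should exclude it or add a heparin wash when quantifying uptake.

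We should therefore see clearly more total signal with MPG-EGFP, with most of the internal signal in cytoplasmic and perinuclear vesicles, little in the cytosol and little or none in the nucleus. Plain EGFP should sit near background, perhaps with a few faint puncta. We would read this as enhanced uptake with most cargo still trapped in endosomes.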